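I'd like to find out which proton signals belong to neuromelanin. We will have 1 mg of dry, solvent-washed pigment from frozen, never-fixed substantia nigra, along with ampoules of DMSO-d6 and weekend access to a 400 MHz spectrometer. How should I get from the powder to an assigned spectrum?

Fixative artefacts would be most people's concern with human brain, but your tissue is unfixed. Think instead about whether your measurement can tell an object from whatever touches it, because otherwise both get the object's name. In membrane tension imaging, for instance, the rim of a cell's lower membrane reads high, probably because some upper membrane shares the image.

Your tube will similarly hold both pigment and compounds that rode along on it. With only about 5% dissolving, these can make neuromelanin seem richer in aromatics and protein than it is. In particular, don't assign the first extract's 7.2 ppm peak to melanin, because it washes out.

Stir the powder very slowly in 0.7 mL for 48 hours; you needn't sonicate. Centrifuge, then acquire about 8,000 scans on the supernatant with WATERGATE suppression. Put that pellet through two or three more rounds and record a diffusion spectrum. Assign the peaks that last, setting aside any that diffuse faster than dolichol at 5.1 ppm.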